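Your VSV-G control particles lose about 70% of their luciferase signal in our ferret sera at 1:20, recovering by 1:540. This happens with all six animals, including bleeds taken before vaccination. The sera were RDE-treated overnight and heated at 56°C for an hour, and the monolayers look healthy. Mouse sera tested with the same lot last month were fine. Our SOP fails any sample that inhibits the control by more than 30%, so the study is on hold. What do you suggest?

This is nonspecific inhibition unrelated to vaccination, and the study is probably recoverable. My first suspect is the choice of control envelope. Ferret sera can neutralize VSV-G even after RDE and heating, while mouse sera generally spare it. Complement is unlikely after an hour at 56°C. I'd try control particles bearing RdPro, a modified RD114 envelope that ferret sera appear to spare, though you should verify that with yours.

1. Run one diagnostic experiment. Titrate a mock sample (saline put through the whole RDE procedure), two ferret pre-bleeds heated with and without RDE, and a previously passing mouse serum against VSV-G, RdPro and your test particles. If treated pre-bleeds inhibit only VSV-G, the effect is probably peculiar to that envelope and does not invalidate your titers. If the mock inhibits, the reagent contributes. If the mouse serum now fails, check your cells and particle storage.

2. If RdPro stays flat, confirm this from 1:20 with pre-immune and immune sera from all six animals. Then amend the SOP to use it for ferrets, keeping the 30% limit.

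3. If it is the RDE, try another lot or a purified neuraminidase. RDE is a crude bacterial filtrate, and with the usual three volumes per volume of serum, it makes up 15% of a 1:20 sample. Confirm that any replacement still clears pre-bleed inhibition of your test particles.

4. If the serum inhibits both controls, try replacing the inoculum with fresh medium after four to six hours, since prolonged exposure can lower reporter expression without visible toxicity. Treat control wells identically and check that enough signal remains.

5. If that inhibition persists, purify IgG on protein A, restore it to the original serum volume and check recovery by ELISA. This should remove RDE and non-antibody inhibitors, though you lose most IgM and IgA activity.

Meanwhile, look at your existing curves. Titers well above 1:540 fall where the control is unaffected and are likely sound, provided the matching pre-bleeds are negative there. If you can't get RdPro, I'd request a documented SOP amendment judging specificity by paired pre-bleeds against your test particles, with normalization to no-serum wells. Avoid dividing by the inhibited VSV-G signal, because that makes neutralization look weaker. For samples that remain ambiguous, use purified IgG or, if this is influenza, HAI or microneutralization.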